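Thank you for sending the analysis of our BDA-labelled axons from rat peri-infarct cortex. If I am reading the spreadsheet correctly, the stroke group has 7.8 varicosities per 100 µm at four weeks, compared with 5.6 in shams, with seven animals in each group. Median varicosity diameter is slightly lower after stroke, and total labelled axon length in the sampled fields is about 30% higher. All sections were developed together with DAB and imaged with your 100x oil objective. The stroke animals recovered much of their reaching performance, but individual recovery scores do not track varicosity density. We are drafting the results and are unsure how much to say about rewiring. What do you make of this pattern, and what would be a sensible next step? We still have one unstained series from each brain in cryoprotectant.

The pattern is consistent with axonal sprouting and bouton formation, but I would describe it as structural remodelling and keep rewiring for the discussion. Varicosity density is about 39% higher, yet DAB swellings do not establish synapses or a change in their targets.

The smaller diameters could reflect newly formed boutons, although fine beading of injured axons is also possible, and small size differences are unreliable near the optical resolution limit. The extra length could reflect sprouting, larger injections or tissue contraction around the infarct. With seven stroke animals, the absent correlation with reaching says little either way.

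I would proceed in this order:

1. Check the existing data. Normalise axon length to injection size or labelled neuron number, plot density against distance from the infarct, and report group differences with confidence intervals, using the animal as the unit.
2. Stain the spare series with fluorescent streptavidin for BDA, plus bassoon and Homer1. Wash out the cryoprotectant thoroughly and pilot on one or two sections before processing both groups together.
3. Collect confocal stacks from matched layers, within evenly stained depths. Score about 100 to 200 varicosities per animal, blind to group, for internal bassoon with apposed Homer1. Include a control without primary antibodies or streptavidin, since peri-infarct autofluorescence can mimic puncta.

More marker-positive boutons per 100 µm would support an increase in putative synapses. If the excess varicosities lack markers, beading, immature boutons or swellings with mitochondria but no vesicles become likelier. The last are common on the straight segments linking bouton clusters in normal cat visual cortex. Rat axons may differ, so check by scoring straight segments and terminal branches separately in both groups. Should the staining fail, the morphology remains reportable on its own.

For now, provided the statistics support it, you could write: "Four weeks after stroke, labelled peri-infarct axons bore more varicosities than those in shams (7.8 versus 5.6 per 100 µm), and sampled axon length was approximately 30% greater. We detected no association between varicosity density and reaching recovery."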